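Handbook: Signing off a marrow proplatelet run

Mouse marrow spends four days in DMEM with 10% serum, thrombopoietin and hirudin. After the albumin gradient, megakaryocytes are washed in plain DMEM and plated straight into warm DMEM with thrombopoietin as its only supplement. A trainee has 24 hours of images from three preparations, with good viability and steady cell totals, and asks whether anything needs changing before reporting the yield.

Yield suffers when mature cells go back into serum, apparently because fewer remain in G1. This plating medium contains none, so proceed normally.

1. Keep the protocol, since serum was supplied for maturation and removed after enrichment.
2. Add no hirudin to the assay, because starved marrow cells form proplatelets without it.
3. Report 100 × proplatelet-bearing megakaryocytes / all megakaryocytes, as cell loss is not distorting the denominator.
4. Should you later claim that this medium outperforms one with serum, check side by side first, because findings differ between labs.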